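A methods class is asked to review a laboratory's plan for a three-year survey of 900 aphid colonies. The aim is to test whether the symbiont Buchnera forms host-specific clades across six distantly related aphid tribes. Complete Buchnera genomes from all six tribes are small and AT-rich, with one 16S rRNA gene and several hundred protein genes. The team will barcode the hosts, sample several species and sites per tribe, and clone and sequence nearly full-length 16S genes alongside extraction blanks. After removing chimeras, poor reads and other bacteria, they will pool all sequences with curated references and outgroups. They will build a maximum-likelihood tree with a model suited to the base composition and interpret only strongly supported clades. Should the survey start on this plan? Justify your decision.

An aphid goes into the extraction tube carrying Buchnera, perhaps other symbionts, surface bacteria and occasionally a parasitoid larva. Could any of those be mistaken for my target? Nearly full-length 16S sequences and curated references should separate the other bacteria, and the blanks will expose reagent contamination. A parasitoid could spoil a host barcode, but it would read as a wasp and be noticed.

Next the gene is amplified and cloned. Divergent copies within one genome could scatter a single symbiont across the tree, but the genomes from all six tribes have only one. I also know that Buchnera is abundant in typical aphids and routinely amplified with bacterial primers, so losing a whole tribe here seems unlikely. Chimeras are removed, and scattered polymerase errors should mostly lengthen the tips without creating supported groups that follow host identity.

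The surviving sequences then enter one alignment, which is where I hesitate longest. Unrelated AT-rich, fast-evolving lineages can attract each other, sometimes with strong support. Could that manufacture host specificity? These genomes are reduced, but all six retain several hundred protein genes, and nothing suggests that one tribe carries an exceptionally degenerate outlier. Structural constraints also keep 16S less skewed than the rest of the genome, and the model is chosen with composition in mind. Residual bias might disturb the deep branching order among tribes, but the question is whether sequences from each tribe belong together. Nearly full-length genes from such distant hosts should have enough signal for that, even if close species remain unresolved.

Finally, the tips receive their host labels. Geography or a single heavily sampled species could imitate a tribal pattern, except that each tribe covers several species and sites. Pooling everything also leaves the sequences free to contradict the hypothesis. Since Buchnera is known to pass from mother to offspring, I expect them to cluster by host.

None of my objections survives the design, and I am fairly confident it will answer the question asked. The survey should start on this plan.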